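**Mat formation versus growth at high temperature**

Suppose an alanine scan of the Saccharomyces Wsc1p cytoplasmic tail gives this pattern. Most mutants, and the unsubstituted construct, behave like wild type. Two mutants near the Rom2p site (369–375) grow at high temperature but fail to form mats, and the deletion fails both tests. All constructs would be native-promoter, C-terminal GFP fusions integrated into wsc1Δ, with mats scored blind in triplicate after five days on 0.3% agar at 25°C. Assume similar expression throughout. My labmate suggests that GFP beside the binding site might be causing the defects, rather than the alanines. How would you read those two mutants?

Let's follow a cell carrying the unsubstituted fusion. Wsc1p ends only a few residues beyond the Rom2p site, so GFP really is close enough to get in the way. But this cell has no other Wsc1p, and it both grows when hot and builds a mat. Most of the alanine mutants do the same while carrying the same tag in the same place. To explain our result alone, GFP would have to abolish mat formation, and we can see that it doesn't.

We could rescue your labmate's idea by supposing that GFP weakens binding slightly and the alanines push it over the edge. That would require the tag to use up much of the cell's signalling margin while leaving no visible defect in either assay or in the other mutants. It is possible, but nothing here points to it, and the substitutions would still be what distinguishes failure from success.

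Now let's follow one of the two mutants. At high temperature its wall is under stress, and it needs Wsc1p to keep growing, as the deletion shows. It manages, so its sensor must reach the surface and signal usefully. On soft agar it spends five days at 25°C, dividing, adhering and spreading as nutrients run down. We score the mat in the conditions where it formed, with no transfer that might erase the phenotype. With similar expression and retained heat tolerance, a missing or grossly misfolded protein is a poor explanation.

We should therefore read these as separation-of-function mutants: the substituted residues are needed for mat formation but dispensable for high-temperature growth under these conditions, and GFP is unlikely to be the cause. Their position makes altered Rom2p coupling a good hypothesis, although the scan doesn't measure binding or tell us whether mats need a different signal or simply more of the same one.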